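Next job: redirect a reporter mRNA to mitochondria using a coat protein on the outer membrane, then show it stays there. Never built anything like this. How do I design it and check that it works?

I'd put MS2 coat protein (MCP) on the outer membrane, facing the cytosol, and MS2 loops in the reporter's 3′ UTR.

1. Build the anchor from the N-terminal targeting segment of TOM20, followed by GFP, a flexible linker and tandem MCP. Omit any nuclear localisation signal. If mitochondria clump, lower expression or try the OMP25 tail at the C terminus.
2. Give the reporter 12 to 24 loops after the stop codon, so that several anchors hold it at once. PP7 coat protein (PCP) can leave a loop within seconds in cells despite its tight affinity, and although MCP may differ, I wouldn't rely on a single contact. Grow the plasmid in a recombination-deficient strain at 30°C and check the repeat length.
3. Express the anchor stably and modestly, and confirm its location with MitoTracker. Induce the reporter briefly so it doesn't outnumber the anchors.
4. Run smFISH against the coding region with a mitochondrial stain, scoring the fraction of spots within about 300 nm of mitochondria. Compare with a loopless reporter and an anchor lacking MCP, since chance overlap is substantial.
5. Show that it stays by tracking it live. Add a separate PP7 array and dim PCP-Halo, then image at 10 frames per second briefly and every few seconds for several minutes. Tethered RNA should travel with its mitochondrion.

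For retention over hours, stop induction and repeat smFISH at intervals, counting total RNA too, because tethering can alter stability. Flat cells such as U2OS make scoring much easier. If you need timed recruitment, join the anchor and MCP through FKBP and FRB with a rapalog.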